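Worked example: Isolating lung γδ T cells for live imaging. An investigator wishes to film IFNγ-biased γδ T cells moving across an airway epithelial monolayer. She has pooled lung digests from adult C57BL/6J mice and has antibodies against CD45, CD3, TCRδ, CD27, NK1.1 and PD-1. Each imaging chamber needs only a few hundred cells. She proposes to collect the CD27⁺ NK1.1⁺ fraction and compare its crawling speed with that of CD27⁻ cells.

Before accepting an NK1.1 gate, check the genetic background. The marker misleads in FVB/n mice, where it is higher on CD27⁻ IL-17-biased cells, particularly the abundant Vγ6⁺ cells of the lung. In that strain one collects CD27⁺ cells without requiring NK1.1. These donors are C57BL/6J, in which NK1.1 is higher on CD27⁺ IFNγ-biased cells. The proposed gate is appropriate, and the sort can proceed in the conventional way.

1. Estimate the supply. Allow roughly 5,000 sorted γδ T cells per lung, of which the desired fraction will be a small part. Pooled lungs suit the modest needs of imaging.
2. Stain the suspension with the antibodies and a viability dye, keeping it cold. Prepare single-color compensation controls and fluorescence-minus-one controls for CD27 and NK1.1.
3. Select lymphocytes by scatter, exclude doublets and dead cells, and gate CD45⁺ CD3⁺ TCRδ⁺ events. This removes NK cells, which also carry NK1.1.
4. Place both marker boundaries using the controls. Collect CD27⁺ NK1.1⁺ cells into complete medium, and collect CD27⁻ cells separately as the IL-17-biased comparison.
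5. Rerun a small sample to confirm sort purity. The double-positive tube should contain few CD3-bright, PD-1-high events, which would suggest stray Vγ6⁺ cells.
6. On the first preparation, incubate spare cells with PMA, ionomycin and brefeldin A for three hours. Fix, permeabilize and stain them for IFNγ and IL-17A, as for any sort that infers function from surface markers.
7. Rest the remaining, unstimulated cells and add equal numbers to the chambers.

The investigator should describe the populations as cytokine-biased, because surface gates provide enrichment and some CD27⁻ cells also express Ifng. She should also record the strain beside the gating scheme, since other backgrounds would need their own validation. For the present animals, her plan needs no change.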